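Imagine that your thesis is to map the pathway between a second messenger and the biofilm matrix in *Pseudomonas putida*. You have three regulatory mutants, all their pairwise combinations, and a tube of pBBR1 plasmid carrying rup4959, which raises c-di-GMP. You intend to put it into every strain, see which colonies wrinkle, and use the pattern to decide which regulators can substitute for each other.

Now, most of you would reach for the electroporator. But suppose the plasmid gets damaged going into one double mutant. That clone can still resist the antibiotic and give a PCR product, yet it stays smooth. Both single mutants wrinkle, so you draw two redundant branches that don't exist.

One laboratory has reported that electroporation rearranges these rup4959 plasmids and conjugation doesn't. We don't know how often, but avoiding it is cheap. Use triparental mating. Put your recipient, an *E. coli* donor, and a pRK600 helper on a filter on LB agar overnight at 30°C, then select with nitrofurantoin and the plasmid's antibiotic. Run wild-type and empty-vector controls too.

How many exconjugants do you streak? You need at least fifty, because three could hide a second colony type. Give them two days and use the stereomicroscope.

Then challenge every smooth strain. Digest its plasmid beside the original. Cure it, mate the plasmid back in, and score fifty again. If it is still smooth, complement the mutation. Only then may you draw your arrows.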